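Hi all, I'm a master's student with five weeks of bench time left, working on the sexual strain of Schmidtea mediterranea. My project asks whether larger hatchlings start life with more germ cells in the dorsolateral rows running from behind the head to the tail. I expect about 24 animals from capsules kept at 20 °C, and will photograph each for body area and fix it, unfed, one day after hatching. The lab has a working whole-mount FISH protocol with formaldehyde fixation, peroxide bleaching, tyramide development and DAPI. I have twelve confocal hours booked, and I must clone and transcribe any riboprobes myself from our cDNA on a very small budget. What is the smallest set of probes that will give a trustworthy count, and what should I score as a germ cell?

The natural marker is nanos, which labels early germ cells in the dorsolateral testis primordia. Would it miss anything you need? Markers of spermatocytes and sperm should add nothing in unfed day-old animals, which are far from maturity. Adding klf4 would subdivide the nanos population, which isn't your question, while germinal histone H4 and piwi-1 also label the surrounding neoblasts and so cannot confirm germ cell identity.

Could nanos make you count the wrong cells? It can appear in developing eyes, and in female reproductive tissues as animals mature, but restricting the count to dorsolateral positions behind the head excludes those. Residual yolk could give background, though that should lie in the gut and lack the form of stained cytoplasm around a nucleus. Tyramide can blur neighbours together, but counting DAPI nuclei deals with that better than another probe would.

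The concern I can't dismiss is age. One day after hatching the rows may be sparse or faint, so a blank animal could mean either few expressing cells or failed staining. A few older juveniles stained alongside would tell you whether the probe worked, without using up your 24 hatchlings.

Time also favours one probe. Cloning and transcription might take two of your five weeks, and twelve confocal hours allow at most 30 minutes per hatchling, best spent on complete stacks through both rows.

I'm fairly confident that a single antisense nanos probe plus DAPI is enough. Score one germ cell for each nucleus surrounded by nanos signal in either dorsolateral row, from behind the head to the tail, following it through adjacent slices so it is counted once. Report these as nanos-positive presumptive germ cells. Include the older juveniles in each staining batch, and count from coded stacks without looking at the body areas.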